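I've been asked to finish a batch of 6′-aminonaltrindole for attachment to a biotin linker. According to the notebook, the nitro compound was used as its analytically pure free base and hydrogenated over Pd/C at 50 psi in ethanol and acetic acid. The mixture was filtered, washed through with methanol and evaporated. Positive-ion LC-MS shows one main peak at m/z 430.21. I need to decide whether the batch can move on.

The mass matches the amine, so my only question is whether these conditions call for anything beyond routine checks. Hydrogenating this kind of phenolic morphinan in HCl buffer can produce a chlorinated amine, 34 Da above the target. That requires a chlorine source, such as the acid or a hydrochloride starting material. This batch went in as the free base and met only ethanol, acetic acid and methanol. The concern does not apply, and I have no reason to change the reduction.

I'll read the data in the usual way. I'll look at 460.19 for leftover nitro compound, 446.21 for hydroxylamine and 432.23 for over-reduced material. Either of the first two would mean that the reduction is unfinished, while the last would call for purification. I'll also check purity with the UV trace and a proton NMR spectrum.

If those are satisfactory, I'll remove the residual acetic acid, which could compete in the coupling, and attach the biotin linker as planned.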